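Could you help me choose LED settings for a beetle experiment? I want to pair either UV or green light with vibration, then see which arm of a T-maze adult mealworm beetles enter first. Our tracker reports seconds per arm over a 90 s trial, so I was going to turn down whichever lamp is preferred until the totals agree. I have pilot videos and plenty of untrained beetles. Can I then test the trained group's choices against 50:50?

Set the lamps using first entries, because those are what you will score. Equal totals over 90 s do not make the first choice even.

Ignoring switching, the time a lamp collects is the fraction of beetles entering multiplied by their mean stay. If visits to one lamp last twice as long, the totals agree when only a third of beetles enter there. Your procedure would tend to dim that lamp until it lost the first choice. Pair it with vibration, and beetles that learned nothing would appear to avoid it.

UV is the light that holds walking honey bees longer, but I would not assume that for beetles. The explanation based on staying is also unproven, so check it in your maze.

1. Define an entry, such as the whole body crossing a line, and fix the trial length.
2. Show each lamp alone and count the fraction of entrants that leave again. Unequal fractions warn that time and first choice will disagree. Speed of approach to a lone lamp will not tell you which wins in a pair.
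3. Offer both at about five intensity ratios, swapping sides. Fit the fraction entering UV first against log ratio and take the ratio giving 0.5. Also fit (tUV − tG)/(tUV + tG), where t is time in each arm, and see whether its zero falls elsewhere.
4. Confirm with new beetles, requiring the first-entry confidence interval to fit within a preset margin, say 0.40 to 0.60. Plot the fraction in each arm every second. Curves that separate and then cross expose opposing biases.
5. If the balance points differ, more adjustment will probably just exchange biases. Change colours, or judge trained beetles against measured control choices and time courses.
6. Give those controls identical light presentations without vibration, since exposure alone can shift preference.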